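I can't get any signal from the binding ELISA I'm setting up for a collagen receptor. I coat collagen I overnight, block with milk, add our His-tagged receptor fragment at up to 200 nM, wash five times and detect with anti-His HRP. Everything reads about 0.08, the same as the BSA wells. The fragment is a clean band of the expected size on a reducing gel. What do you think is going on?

My best bet is that binding is too weak to survive washing, as monomeric collagen receptor fragments often have micromolar affinities. Precluster the fragment with your anti-His HRP at about 2:1 molar for 30 minutes and wash three times quickly. Also titrate unclustered fragment to 10 µM. An Fc fusion is the fallback, especially for a DDR.

If it's an integrin I domain, missing metal is the first suspect, so use TBS with 2 mM magnesium throughout, including washes. Replace milk with BSA too, since milk can mask collagen. Coat at 10 µg/ml in cold 10 mM acetic acid to preserve the triple helix.

On the same plate, coat some wells directly with your fragment. If those stay blank, the problem is the tag, antibody or substrate. Check for azide, which inhibits HRP.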